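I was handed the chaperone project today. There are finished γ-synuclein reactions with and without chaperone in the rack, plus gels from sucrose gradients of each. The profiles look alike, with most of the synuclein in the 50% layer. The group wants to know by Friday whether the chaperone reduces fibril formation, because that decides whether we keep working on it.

Most people would compare the bottom bands first, find them equal and drop the chaperone. But dense oligomers can land there too. If the chaperone traded fibrils for those, these gels could look identical, and micrographs wouldn't give me the proportions. That behavior is known mostly from one variant, so I need to test ours.

I'll resuspend without sonicating, save some, and pellet fibrils in plain buffer at 100,000g for 30 minutes. Dense oligomers should stay up. Synuclein band densitometry gives me s, supernatant over total, and fibril percentage is 100(1 − s). Friday's decision rests on that.

I can't assume the rest is monomer. Each supernatant goes immediately onto 10–50% sucrose at 113,000g for 4 hours, beside monomer, fibril and unspun controls. With m as the volume-corrected share in the monomer zone, monomer percentage is 100sm and oligomer percentage is 100s(1 − m).

I'll check recovery, then image the pellets and bottom fractions. Any fibrils left after pelleting mean I need a longer first spin.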